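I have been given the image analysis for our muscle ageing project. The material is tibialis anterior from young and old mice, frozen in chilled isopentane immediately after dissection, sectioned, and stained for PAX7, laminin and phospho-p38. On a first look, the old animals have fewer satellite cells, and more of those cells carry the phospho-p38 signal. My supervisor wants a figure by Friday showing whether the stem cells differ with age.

My first question is whether the preparation could have produced that signal. It can when satellite cells are released from live muscle with warm enzymes, because digestion activates p38 and JNK and costs some cells their lives. With sorted cells, I would hesitate to attribute either the staining or the low count to age alone.

But these muscles went directly from the mouse into cold isopentane. The cells were frozen in place and never digested, so that source of stress is absent. I have no reason to request new tissue collected with kinase inhibitors.

I will do the ordinary analysis. Someone else can code the filenames, and I will count PAX7-positive nuclei beneath the basal lamina per hundred fibres. I will score phospho-p38 in those cells against one threshold, checking the secondary-only slides because old muscle can be autofluorescent. Each mouse contributes one value per measure. A consistent difference can go into Friday's figure as an age-associated difference in the tissue.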